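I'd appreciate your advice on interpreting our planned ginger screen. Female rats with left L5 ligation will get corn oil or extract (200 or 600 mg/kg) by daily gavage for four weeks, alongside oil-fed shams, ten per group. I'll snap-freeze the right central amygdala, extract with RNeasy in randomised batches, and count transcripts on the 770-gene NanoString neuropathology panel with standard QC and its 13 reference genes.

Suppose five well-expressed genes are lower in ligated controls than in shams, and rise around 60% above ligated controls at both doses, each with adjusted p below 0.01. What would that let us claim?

NanoString counts individual transcripts through barcoded probes, without reverse transcription or amplification, and then scales each sample to its reference genes. It is least reliable near background, whereas well-expressed genes give quite precise counts.

Could noise across 770 genes still produce five apparent hits? At several hundred counts or more, counting error is roughly 5% or less per sample, far below a 60% difference between groups of ten. That noise is also already part of the variance behind your p values, and the adjustment accounts for the number of genes tested. For normalisation to be responsible, the combined signal of 13 reference genes would have to fall by nearly 40% specifically in treated rats, and that would lift most of the panel together. Randomised extraction batches make a processing bias unlikely too. The doses share a control group, so they aren't fully independent confirmations, but seeing the rise in two separate sets of treated animals adds confidence. I would take these differences as real.

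You could claim that four weeks of ginger extract raises the abundance of these five transcripts in the right central amygdala of ligated female rats, opposing the reduction associated with ligation. The response is similar at 200 and 600 mg/kg, with no evident extra effect at the higher dose. Plot the shams alongside, since their levels will tell you whether to describe each gene as partly or fully restored.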